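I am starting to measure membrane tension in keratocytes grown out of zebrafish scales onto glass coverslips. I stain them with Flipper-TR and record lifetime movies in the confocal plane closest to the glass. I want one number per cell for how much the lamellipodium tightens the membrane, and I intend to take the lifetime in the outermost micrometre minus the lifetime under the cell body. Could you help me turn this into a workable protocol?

Measure the slope behind the edge instead. Membrane stuck to glass reads roughly 0.25 ns below free membrane, and at the outline your slice includes free membrane curving upward. That raises the outer 1–2 µm even without actin activity, inflating your proposed number.

1. Add a plane about 3 µm higher, through the cell body, and segment its plasma membrane. The offset comes from mammalian cells, so measure yours.
2. Sort edges into advancing, quiet and retracting at ±0.2 µm/min.
3. Bin lifetime by distance inward, to 10 µm or more where possible.
4. Repeat with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, confirming that this stops actin dynamics in keratocytes. Where that profile flattens, the rim ends.
5. Subtract the arrested profile from the untreated one at each distance, using similarly shaped cells.

Report each cell's slope beyond the rim, alongside its absolute lifetime there. Protrusive tension should give a long, nearly straight decline that arrest removes. If you cannot match shapes, fit the untreated profiles from 2 µm inward.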